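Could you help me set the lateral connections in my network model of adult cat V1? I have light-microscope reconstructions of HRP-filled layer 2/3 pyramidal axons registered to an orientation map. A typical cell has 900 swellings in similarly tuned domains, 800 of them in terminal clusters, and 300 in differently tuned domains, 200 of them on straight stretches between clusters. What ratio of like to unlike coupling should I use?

Convert to synapses by compartment before taking the ratio. Nearly all cluster swellings are synaptic, whereas about half of those on straight stretches just house mitochondria and lack vesicles. Raw counts therefore particularly inflate your unlike coupling.

For each domain type, use cluster count + 0.55 × straight-stretch count. Like domains receive 800 + 55 = 855 synapses and unlike domains receive 100 + 110 = 210, moving your ratio from 3:1 to about 4:1. Leave strength per synapse unchanged. The factor rests on little evidence, so rerun the model at 0.4 and 0.7.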